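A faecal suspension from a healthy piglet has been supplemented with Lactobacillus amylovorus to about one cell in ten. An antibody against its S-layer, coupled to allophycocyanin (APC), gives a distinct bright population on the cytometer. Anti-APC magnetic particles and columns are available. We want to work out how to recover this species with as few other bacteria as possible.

The decisive step is to digest with 0.25% trypsin-EDTA for 15 minutes at 37 °C, after attaching the beads and before loading the column. The reason follows from what a magnet sorts.

The suspension contains free targets, free non-targets and clusters of both. Even a perfect antibody captures the first and third groups. If T targets are retained, carrying an average of a foreign cells each, purity after ideal washing is T/(T + aT), or 1/(1 + a).

Further washing leaves a unchanged, and another column would probably recapture the same clusters. Improving purity requires breaking the contacts. These seem to depend on surface proteins, which suggests a protease, and brief trypsin exposure can sever them while fluorescence and magnetic binding persist. The column must come afterwards to carry the freed cells away. This gives the order of work.

1. Allow the antibody 15 minutes to bind at room temperature, and wash at 13,000 × g for 5 minutes.
2. Add 100 µL PBS with 2 mM EDTA and 3% heat-inactivated fetal bovine serum, followed by 10 µL particles. Mix and keep at 4 °C for 15 minutes.
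3. Repeat the spin in separation buffer and aspirate thoroughly, because serum suppresses trypsin activity.
4. Perform the digestion above in about 500 µL.
5. Pass through a conditioned column in the magnet, saving the flow-through, and wash three times.
6. Recover the cells in 500 µL buffer outside the magnet.

The argument assumes that the label survives, which is known for only one strain and antibody. Rare targets are untested. Compare treated and untreated portions by microscopy and by cytometry of both fractions, using pure cultures for gating, and reduce digestion time if recovery declines. Finally, cytometry counts each mixed cluster as a single positive and so overstates purity. Confirm the result by culture and sequencing.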